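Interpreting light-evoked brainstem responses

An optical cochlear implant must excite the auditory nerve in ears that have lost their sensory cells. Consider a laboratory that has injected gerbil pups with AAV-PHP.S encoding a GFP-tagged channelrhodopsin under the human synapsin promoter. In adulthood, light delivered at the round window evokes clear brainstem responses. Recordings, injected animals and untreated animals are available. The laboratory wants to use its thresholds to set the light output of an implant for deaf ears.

Those thresholds are useful only if the light acts directly on neurons. The promoter does not guarantee this. After neonatal injection, expect most inner hair cells to express the transgene too, giving light a possible route to the nerve that a deaf ear lacks. Thin mid-modiolar sections contain too few hair cells to exclude this, so begin by examining the row along its length.

1. Fix both cochleae for one hour in 3.7% formaldehyde, then decalcify for seven days in 0.12 M EDTA.
2. Cut 220 µm vibratome sections perpendicular to the modiolus, at 0.02 mm/s and 0.6 mm amplitude. Retain one per turn containing both the hair cell row and its neurons. This orientation is the essential step.
3. Block for two hours in 16% goat serum with 0.6% Triton.
4. Incubate for 72 hours at 4°C in chicken anti-GFP (1:500), guinea pig anti-parvalbumin (1:200, for neurons) and rabbit anti-calretinin (1:500, for inner hair cells and some neurons).
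5. Apply secondaries for 48 hours, then clear and mount in FOCM.
6. Record 30 µm confocal stacks at 40×, stepping 1 µm through neurons and 3 µm through hair cells.
7. Count total and positive cells per ganglion volume or per 100 µm of row. Positive hair cells exceed mean non-neural background by more than two standard deviations.

For each population, divide total density by untreated density for survival, positive by total for transduction, and positive by untreated for yield. Yield matters here because a depleted ganglion can show a high labelled percentage while offering few neurons to stimulate.

If hair cells carry the opsin, compare responses with those from injected ears whose hair cells have been ablated with kanamycin, confirming the loss histologically. Similar thresholds and amplitudes point to neurons as the main source, although latencies may be longer when labelled hair cells remain. Base the implant specification on the ablated ears.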